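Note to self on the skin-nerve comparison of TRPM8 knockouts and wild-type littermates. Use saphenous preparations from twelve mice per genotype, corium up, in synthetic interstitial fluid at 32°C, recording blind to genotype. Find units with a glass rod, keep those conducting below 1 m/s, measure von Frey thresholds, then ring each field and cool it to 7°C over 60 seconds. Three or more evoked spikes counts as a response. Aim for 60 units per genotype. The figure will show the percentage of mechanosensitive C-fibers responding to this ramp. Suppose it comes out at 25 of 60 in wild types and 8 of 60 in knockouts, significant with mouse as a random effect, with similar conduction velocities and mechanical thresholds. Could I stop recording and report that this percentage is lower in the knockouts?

The claim concerns the percentage of mechanosensitive C-fibers that respond to one defined ramp, here about 42% against 13%, so the question is whether anything other than genotype could produce that gap.

Searching with a glass rod misses mechanically insensitive cold receptors, many of which express TRPM8. That would undermine a statement about all cold-sensitive afferents, but the figure is restricted to the population this search finds. Selection could still differ between genotypes if the deletion changed which units were easy to locate. Similar mechanical thresholds and conduction velocities give no sign of that, and blinding protects against the experimenter choosing differently. The 1 m/s cutoff may exclude a few faster C-fibers, but it applies to both groups.

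The stimulus and scoring come next. Cooling from the corium side may leave the terminals at a slightly different temperature from the fluid in the ring, and a three-spike criterion may admit an occasional marginal response. Neither offers a credible route to a threefold difference between littermates tested blind in the same way. Knockout fibers might fire one or two spikes, or respond below 7°C, but they would still be nonresponders under the stated definition. The eight remaining responders are also unsurprising, since TRPM8 is not the only means of transducing cold.

Units from one animal are not independent, so a few unusual preparations could exaggerate a pooled result. With twelve mice per genotype and significance retained with mouse as a random effect, that has been addressed. Nor does stopping introduce bias, because 60 units per genotype was the target set before the result was known.

Yes, recording can stop, and the conclusion can be stated with high confidence. Report that a lower percentage of mechanosensitive C-fibers responded to the ramp from 32°C to 7°C in TRPM8 knockouts (8 of 60) than in wild-type littermates (25 of 60).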